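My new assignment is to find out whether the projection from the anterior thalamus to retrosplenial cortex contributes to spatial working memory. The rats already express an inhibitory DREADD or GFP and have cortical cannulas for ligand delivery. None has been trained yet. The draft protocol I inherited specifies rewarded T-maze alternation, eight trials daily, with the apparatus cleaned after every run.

I should schedule a rotating-maze version alongside the standard one from the beginning. Inhibiting one projection leaves plenty working, and a rat could get by on a remembered scratch or floor seam. Cleaning only tackles smell. Rotation makes all those features unreliable together, which is why I need it even though rats lifted between runs make little use of body turns.

I will need four identical arms, since turning a rigid T would move the start. After each sample, I will lift the rat, turn the maze 90° or 180° either way in a balanced, unpredictable order, block north, and release from south. Food goes in the room location opposite the sample.

The calendar needs about twelve standard sessions and at least four drug-free rotation sessions. Both groups then get ligand and vehicle on both tasks, counterbalanced, with matched handling and delays near ten seconds.

I will test virus by drug within each task, and require the three-way interaction before calling anything rotation-specific. Rotation might simply be harder, so I will check control accuracy and avoid claiming a pure landmark deficit.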